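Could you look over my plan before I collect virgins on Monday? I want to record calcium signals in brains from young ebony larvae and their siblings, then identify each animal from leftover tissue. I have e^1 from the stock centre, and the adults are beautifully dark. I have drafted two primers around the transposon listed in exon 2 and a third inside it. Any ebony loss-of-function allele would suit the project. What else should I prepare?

Hold the cross until you have run your two outer primers on those dark adults beside wild type. Their colour does not confirm the annotation, and e^1 can yield a normal-sized product there. Not every laboratory finds the same thing, which is why your own flies need testing. If that band appears, your third primer cannot save the design, because homozygotes would look like heterozygotes at best.

Since any allele will do, I would order e^11 now. It has a deletion of roughly 500 bp and no detectable Ebony protein. Its transcript can be elevated, so use a western blot for any confirmation.

Tile the gene with overlapping PCRs, sequence the product that shrinks, and put primers beyond each end of the deletion. An 850 bp normal band becomes about 350 bp. Make sure leftover tissue from known heterozygotes shows both, and look for roughly 1:2:1 among offspring.

Outcross to your control background for about six generations, and confirm any important calcium phenotype by RNAi, since ebony alleles need not behave alike.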